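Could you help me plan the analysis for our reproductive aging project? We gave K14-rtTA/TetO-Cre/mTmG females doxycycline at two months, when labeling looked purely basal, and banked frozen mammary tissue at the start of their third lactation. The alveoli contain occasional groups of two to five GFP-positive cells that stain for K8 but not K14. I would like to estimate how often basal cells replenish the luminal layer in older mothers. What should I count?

Your first need is another group of mothers. This driver can mark luminal cells during pregnancy without doxycycline, and that is the likeliest source of your clones. Transient Cre is enough, so neither the missing K14 nor the clean starting pattern excludes it.

Take females with all three transgenes through three pregnancies without ever inducing them, and collect them on the same lactation day. First-time mothers will not do, since yours have had more opportunities for leak. The evidence is slim and supplies no rate, so you must measure your own.

For every mouse, record luminal clones per epithelial area, their sizes, the labeled luminal fraction, and any adjoining green basal cells. Subtract the never-induced mean clone density from the induced mean, treating each mouse as one replicate. If nothing remains beyond sampling error, you have no evidence of replenishment.

An excess could still come from rare luminal labeling during the pulse. Test it by labeling nearly all luminal cells with a separately checked K8-rtTA driver, scoring ducts and alveoli separately. Expect a stable fraction in normal glands. If it falls, exclude expansion of unlabeled luminal cells before crediting basal cells.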